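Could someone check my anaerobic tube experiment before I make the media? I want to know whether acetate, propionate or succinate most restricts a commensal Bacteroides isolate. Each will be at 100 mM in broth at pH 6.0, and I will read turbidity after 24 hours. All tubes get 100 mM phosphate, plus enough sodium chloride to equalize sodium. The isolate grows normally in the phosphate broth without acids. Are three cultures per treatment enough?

Three independent cultures are reasonable, but run every acid and the acid-free control at 0, 10, 50 and 100 mM phosphate. Phosphate that seems harmless alone can deepen inhibition or turn mild stimulation into suppression, which your check cannot reveal. Drop the salt top-up, since it raises ionic strength, a possible cause, without equalizing it.

Divide blank-corrected turbidities by the control at the same phosphate level. Shifting ratios suggest an interaction, though you should check final pH for drift. Use the weakest buffer holding pH within 0.2–0.3 units. Evidence is limited, so even 50 mM needs checking against neighboring levels.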